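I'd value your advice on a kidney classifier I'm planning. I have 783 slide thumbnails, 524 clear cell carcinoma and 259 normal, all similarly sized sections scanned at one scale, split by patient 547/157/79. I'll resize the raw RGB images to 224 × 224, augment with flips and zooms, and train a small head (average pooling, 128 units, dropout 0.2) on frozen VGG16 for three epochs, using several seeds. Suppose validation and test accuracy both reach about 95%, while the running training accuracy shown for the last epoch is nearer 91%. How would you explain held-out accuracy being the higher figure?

Let's start with how each number is measured. Assuming batches of 32, our 547 images give about 18 updates per epoch and only 54 altogether, so the head is probably still improving. Training accuracy averages over updates 37 to 54, whereas held-out accuracy uses the final weights. We also score training images with flips, zooms and a fifth of the hidden units dropped, then remove those handicaps for evaluation. Together, these effects could easily cost a few points.

Could we simply have drawn easier held-out patients? At 95%, we have about eight validation errors and four test errors, and one test image is worth 1.3 points. The standard error is roughly 1.4 points for both sets pooled, and nearly 2 for their difference from training. Chance could therefore contribute, and changing seeds on the same split won't remove it.

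We might also wonder about leakage or a shortcut. Splitting by patient blocks the obvious leak, and similar section sizes at one scale make a size cue unlikely. Any shortcut shared across the splits would help training accuracy too, so it would not explain this gap.

So we can read the four points as the ordinary result of dropout, augmentation and averaging while the model is still learning, with some sampling noise. To confirm it, we evaluate the final model on unaugmented training images with dropout off. We should expect roughly 95% or slightly higher, with any small remaining deficit consistent with the split.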